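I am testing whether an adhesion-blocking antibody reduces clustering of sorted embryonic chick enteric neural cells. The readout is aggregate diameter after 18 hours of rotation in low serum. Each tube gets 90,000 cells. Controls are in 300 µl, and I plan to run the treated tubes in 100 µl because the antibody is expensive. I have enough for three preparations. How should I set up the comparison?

Equalise the volumes and densities first. Your controls contain 0.3 million cells/ml and your treated tubes would contain 0.9 million. In quail cells, that much crowding tends by itself to give smaller, much more numerous aggregates, so an inactive antibody could look effective. You cannot rely on self-limiting growth to hold size constant, or on extra collisions to make your test conservative.

Put 30,000 cells in 100 µl in every tube, counting after recovery from sorting. This uses no extra antibody, and modest counting errors should matter little at that density. Give controls a matched control antibody, and keep rotation, timing and sorted fraction identical.

The density effect is known from only one laboratory and may differ in chick, so add an untreated tube with 90,000 cells in 100 µl to each preparation. Size at least 50 aggregates per condition, starting at 20×, and record small or loose clusters separately. Tile whole samples for totals and note free cells. Credit the antibody only with differences that recur at matched density.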